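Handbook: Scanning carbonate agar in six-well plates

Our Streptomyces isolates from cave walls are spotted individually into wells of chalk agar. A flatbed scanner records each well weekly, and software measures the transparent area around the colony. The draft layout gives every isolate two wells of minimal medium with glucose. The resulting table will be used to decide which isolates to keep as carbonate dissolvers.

1. Fill one well with minimal agar containing 2 g/l CaCO₃ and no added sugar. Although glucose can aid clearing on dilute nutrient agar, on minimal agar it may hide most dissolvers, however sensitive the scanner.
2. Fill its partner identically, adding 5 g/l glucose, because some isolates may need sugar.
3. Incubate for four weeks at 28°C, including uninoculated wells to reveal background changes.
4. Keep isolates that clear either well. Compare the partners too, since evidence for suppression is limited and your collection may differ.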